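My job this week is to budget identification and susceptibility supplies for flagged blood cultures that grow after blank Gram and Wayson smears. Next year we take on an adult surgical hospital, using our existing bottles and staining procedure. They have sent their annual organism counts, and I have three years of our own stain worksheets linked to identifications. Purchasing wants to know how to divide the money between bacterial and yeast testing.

A budget split by their overall counts would probably leave us short of yeast supplies. Yeasts, especially Candida albicans, slip past both stains so much more readily than staphylococci that they could make up half this workload. That figure may not travel between hospitals, so I'll use our records. For each group, I'll divide isolates missed by both stains by all its isolates, then multiply by the new hospital's annual count for that group. Those expected misses, multiplied by the cost per workup, give me the split.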